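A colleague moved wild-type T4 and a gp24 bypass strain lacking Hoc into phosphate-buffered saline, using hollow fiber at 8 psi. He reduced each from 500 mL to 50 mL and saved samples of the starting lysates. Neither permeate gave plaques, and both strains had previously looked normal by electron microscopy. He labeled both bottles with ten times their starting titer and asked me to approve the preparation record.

A plaque titer counts infectious particles per milliliter, so yield is known only when output titer × volume is compared with input titer × volume. This record has no measured output titer. The clean permeates argue against leakage, but neither they nor the micrographs demonstrate survival.

That gap matters most for the mutant. Although Hoc contributes little to heat or pH tolerance, strains without both Hoc and gp24 can be inactivated during filtration, even below 10 psi.

He should titer the saved inputs and concentrates in replicate on one day. Here, recovery is (concentrate titer × 50)/(input titer × 500), so an unchanged titer would mean that 90% was lost. The labels should carry the measured values.

The next mutant batch should go through Sepharose 4B by gravity in the final buffer, with the void peak collected. Returning to the cartridge would require repeated small pilots beside wild type. Mechanical damage remains an unproven explanation, so those should include a system rinse to detect holdup and an unpumped aliquot to detect buffer or temperature effects.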